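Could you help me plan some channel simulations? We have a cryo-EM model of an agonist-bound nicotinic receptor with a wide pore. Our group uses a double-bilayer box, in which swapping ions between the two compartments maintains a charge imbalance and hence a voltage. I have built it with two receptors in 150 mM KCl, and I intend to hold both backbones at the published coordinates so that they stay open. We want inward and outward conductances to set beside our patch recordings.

A quick run of that setup could give severalfold too little inward current, and rectification that the receptor does not have. Ions may enter mainly through side windows between the extracellular subunits, which can be constricted even when the pore is open. Your restraints would preserve that constriction however you generate the voltage.

1. Start with one receptor in a single bilayer. Restrain its backbone at 5 kcal/mol/Å² for 5 ns, taper to zero over 20 ns, and continue for 25 ns.
2. Run about four 1 µs replicates with no backbone restraints or voltage. This matters most, because loosening can take half a microsecond or more. Retain the agonist with distance restraints near 0.25 kcal/mol/Å².
3. Follow domain RMSDs, pore water, and the radii of the pore, top opening and side windows. Drop everything before they plateau.
4. Before seeing any currents, pick at least two later frames with wet pores and typical windows.
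5. Build a double bilayer from each, restraining the backbones to that frame at 5 kcal/mol/Å². Keep your present box as a control.
6. Tune the imbalance to give about 0, ±100 and ±250 mV, checking the potential profile. Collect at least three 150 ns runs per voltage, and extend them if crossings are rare.
7. Divide each channel's net transferred charge by time. Fit the two polarities separately, and compare both slopes and their ratio with your recordings.

If unexplained rectification remains, sort ions by entry route, look for those that reach the vestibule and turn back, and try the membrane domain alone. That construct overestimates conductance, but losing the rectification implicates the removed domains. Mutating charged window residues tests the route experimentally.

The evidence for this remedy is narrow, and outward current may overshoot. Reject collapsed pores. Holding only the pore during relaxation is an untested fallback.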